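Dear student,

Whatever we add to a system may act on our gauge as well as on our subject. Biochemists follow an ion pump's movements through an attached fluorescent dye. Aluminum fluoride, meant to hold the pump in one state, quenches that dye, possibly chemically, and creates the impression of a distinct conformation.

Cancer biologists estimate cell number from conversion of the dye resazurin. Anti-androgens appear to speed that conversion in each prostate cancer cell, so a static culture seems to grow. By different routes, both gauges move without the change they supposedly measure.

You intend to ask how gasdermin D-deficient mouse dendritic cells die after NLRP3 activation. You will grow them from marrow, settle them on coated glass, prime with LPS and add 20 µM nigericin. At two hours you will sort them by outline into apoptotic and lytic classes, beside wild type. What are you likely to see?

Your stimulus likewise has access to your gauge, and could shift it whichever pathway runs. Outline is your fluorescence, and an ionophore can affect the water balance that sets it. I suspect you will see swelling, and be tempted to conclude that death remains lytic.

In deficient macrophages, nigericin can produce necrotic-looking cells with active apoptotic caspases, probably osmotically, making 5 mM ATP the better trigger for morphology. Even there laboratories differ, and dendritic cells need their own test.

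Run both triggers, with NLRP3-inhibited controls. Add a caspase-3/7 reporter and 0.1 µg/mL propidium iodide two hours ahead, and image every few minutes. Pyroptosis can light the reporter too, so compare onset times. If ATP gives shrinkage with a reporter lead clearly beyond wild type's, score that as apoptosis and adopt ATP.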